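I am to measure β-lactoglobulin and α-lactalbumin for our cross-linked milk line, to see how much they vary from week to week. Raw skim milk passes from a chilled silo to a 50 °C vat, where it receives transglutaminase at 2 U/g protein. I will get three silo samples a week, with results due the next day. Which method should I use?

Reversed-phase HPLC is the usual choice. It names proteins solely by when they emerge, which makes me pause over a process that creates new forms. If a product shares an old component's position, the two get summed. After transglutaminase treatment, whey peaks can grow as the monomers are used up, probably because linked products co-elute, so survival has to be confirmed by another separation.

But that requires the enzyme to have met the milk. My samples come from the silo, and dosing happens downstream in the vat. None of its products can be in my vials.

This is ordinary milk analysis, then. I will use a reversed-phase method validated for milk, calibrate with the two protein standards, and report weekly concentrations straight from the peak areas.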